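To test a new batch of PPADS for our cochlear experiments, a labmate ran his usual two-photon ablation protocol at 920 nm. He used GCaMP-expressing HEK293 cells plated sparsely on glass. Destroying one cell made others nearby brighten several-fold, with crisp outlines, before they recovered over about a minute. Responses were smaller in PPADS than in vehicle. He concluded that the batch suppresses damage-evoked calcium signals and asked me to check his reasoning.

These are separate cells on glass, with no tissue in the light path. Intact cochlear epithelium can brighten after injury even without an indicator, apparently because shrinking supporting cells change its optics. That signal shares calcium's duration and PPADS sensitivity, which makes indicator-negative cochleas necessary. His dishes contain no such epithelium, and the responses are bright and cellular, so his reading stands. I told him to subtract background, calculate (F − F₀)/F₀ against the pre-ablation baseline, and compare drug with vehicle across independent platings as usual.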